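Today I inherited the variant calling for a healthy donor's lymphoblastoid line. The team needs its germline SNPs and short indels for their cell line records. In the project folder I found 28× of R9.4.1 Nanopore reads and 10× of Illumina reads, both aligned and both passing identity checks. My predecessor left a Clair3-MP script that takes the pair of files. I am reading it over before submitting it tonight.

Could using both files make things worse? That happens when Illumina is already adequate and a shallow Nanopore set, around 10×, confuses its indel calls. My Illumina is only 10×, under the rough 15× boundary, and my Nanopore is deep. Each platform has real gaps for the other to fill, so I will submit the joint run unchanged.

Since not every lab sees the same benefit, I will include a depth-matched truth sample unseen in training and confirm that combined SNP and indel F1 scores exceed those from either platform.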